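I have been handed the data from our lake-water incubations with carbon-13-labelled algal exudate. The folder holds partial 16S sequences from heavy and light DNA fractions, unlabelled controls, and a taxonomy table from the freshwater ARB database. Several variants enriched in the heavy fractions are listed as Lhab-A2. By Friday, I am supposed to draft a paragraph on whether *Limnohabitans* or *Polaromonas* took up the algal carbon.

Ordinarily I would translate tribe labels into genera and compare enrichment, but that could credit the wrong organism. Lhab-A2 seems to contain both *Limnohabitans* and relatives of *Polaromonas*, which is exactly the distinction I need. Rerunning trees on the supplied alignment would only preserve any misaligned bases.

So my priority is to realign the references themselves. I'll take sequences from across the candidate tribes, add almost complete ones from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and the other neighbouring genera, and give them to MAFFT, ungapped, with my variants.

I need likelihood and Bayesian trees under a selected model, from both old and new alignments, untrimmed and cut to my read region. If the tribe separates, does each enriched variant keep a supported place on one side at both lengths after realignment? Where my reads allow, I'll also check R-BT065 and Rho-BAL47, expecting both targets on the *Limnohabitans* side and neither on the other.

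Only then will I compare uptake. For variants that wander or have conflicting signatures, I'll attribute it to "Comamonadaceae, Lhab-A2".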